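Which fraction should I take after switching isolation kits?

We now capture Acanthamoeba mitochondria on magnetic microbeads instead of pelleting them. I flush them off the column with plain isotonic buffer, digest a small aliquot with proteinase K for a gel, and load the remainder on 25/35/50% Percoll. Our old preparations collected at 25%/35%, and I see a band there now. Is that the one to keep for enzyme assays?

Most people would start by taking that familiar band, and here that is correct. Intact mitochondria can move down to 35%/50% when digested before loading, apparently through losing buoyant membrane attachments. Your proteinase K touched only the gel aliquot, so the material on the gradient is undigested. Microbeads themselves do not change which interface these mitochondria reach. Recover about 2 mL at 25%/35%, mix with 12 mL of isotonic buffer, pellet for 10 minutes at 15,000 g, and continue with your normal marker checks and assays.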